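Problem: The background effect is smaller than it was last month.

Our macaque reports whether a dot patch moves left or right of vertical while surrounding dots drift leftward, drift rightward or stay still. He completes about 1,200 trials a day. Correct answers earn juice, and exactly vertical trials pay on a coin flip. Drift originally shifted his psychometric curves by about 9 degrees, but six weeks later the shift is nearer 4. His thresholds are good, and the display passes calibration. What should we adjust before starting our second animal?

The telling detail is that every nonvertical trial pays by physical direction. When the background makes a slightly leftward patch look rightward, an honest report loses juice. Errors pile up on one side, so the monkey profits from learning an offsetting criterion for each background. Paying vertical trials randomly, always or never leaves that incentive intact. Make the reward boundary follow his perception instead.

1. Train to stable, unbiased performance with the still background, then interleave all three. One curve cannot separate perceptual from decision bias.
2. Jointly fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is direction, Φ the cumulative normal, λ the lapse rate, D a shared decision bias, and P_c and S_c the perceptual shift and noise for background c. Fix the still background's shift at zero.
3. Give P_c Gaussian priors from earlier, uncompensated sessions, initially another animal's. Let opposite drifts differ in magnitude. Use a zero-centered Gaussian for D and gamma priors for S_c. Flat priors make boundaries swing.
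4. Start each day at the prior means. Once every condition has appeared, update after each trial.
5. Reward "right" above the posterior mean of P_c and "left" below it. Omit D, so side preferences still cost juice. Center stimuli on each boundary where possible.
6. Between sessions, refit the priors hierarchically against settings such as eccentricity, including daily variation in their widths.

Beforehand, confirm that your code recovers known shifts from simulated reward learners, even with priors two standard deviations off. During training, regress each day's final estimate minus a time-independent prediction on session number. Shrinkage suggests compensation.

This assumes unbiased neutral perception, a shared decision bias, and estimation that outpaces criterion learning. Your first monkey's existing compensation would be mistaken for perception. Evidence in animals is thin, and stability does not prove accuracy.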